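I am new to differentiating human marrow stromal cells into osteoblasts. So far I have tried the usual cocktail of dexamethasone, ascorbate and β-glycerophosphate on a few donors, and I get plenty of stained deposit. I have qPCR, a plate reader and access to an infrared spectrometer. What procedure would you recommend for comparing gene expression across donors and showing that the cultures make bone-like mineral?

The most useful change is to control phosphate yourself. With β-glycerophosphate, the cells largely set their own dose, which shifts by donor, week and feed and carries marker expression with it.

Bring 0.3 M dibasic sodium phosphate to pH 7.4 with roughly a quarter volume of 0.3 M monobasic, then filter. Use it in place of β-glycerophosphate at 3 mM in low-glucose DMEM with 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES. Feed confluent cells twice a week for 28 days, keeping some without extra phosphate as RNA controls. Resist going to 10 mM, which gives poorer mineral.

Your plate reader can catch precipitation that the spectrometer misses. Rinse layers with Tris-buffered saline, never PBS, and leave them in 1 M HCl for two days at 37 °C. Centrifuge, then determine calcium using o-cresolphthalein complexone and phosphate using malachite green. Bone's molar ratio is about 1.63, and much lower values are suspect.

The evidence is limited and varies between groups, so confirm stable phosphate by sampling your medium before feeds.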